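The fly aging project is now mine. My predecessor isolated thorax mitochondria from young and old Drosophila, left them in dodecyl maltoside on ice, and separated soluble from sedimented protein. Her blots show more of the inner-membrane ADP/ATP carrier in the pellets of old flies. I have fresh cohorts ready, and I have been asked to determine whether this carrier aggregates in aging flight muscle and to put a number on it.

I need to know what kind of material is in those pellets. The carrier sits in a membrane, and mild detergent could leave it in poorly extracted fragments or loose clumps as well as tough aggregates. Clean extraction from young flies doesn't tell me which accumulates with age. The deciding step will be a paired comparison with sonication ahead of centrifugation.

I'll match both ages at roughly 1 mg/mL mitochondrial protein and extract for 30 minutes on ice in buffered saline containing protease inhibitors and 1.5% dodecyl maltoside. After removing input, I'll make two equal aliquots. One just waits on ice. The other gets eight 5-second pulses, kept cold and free of froth. Sonicating later in denaturant would only help dissolve whatever had already sedimented.

Both aliquots then spin at 20,000 × g for 15 minutes at 4°C. I'll save the supernatants, wash the pellets twice in PBS, and agitate them vigorously for an hour in buffered 8 M urea plus 1% SDS, matching the aliquot volume. From equal-volume lanes, my number is pellet/(pellet + supernatant). The sum should match the input, and I'll track overall carrier abundance separately in case it declines with age.

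I can't borrow a correction factor or assume this transfers to flies, since it rests on very few proteins. To set our instrument, I need SOD2 and porin in the supernatant and a known aggregating protein still in the old-fly pellet. If the setting is doubtful, I'll raise the pulse count until the carrier's share stops falling while those controls hold.

Should the age difference survive, I can argue for aggregation. Should it vanish while the known aggregate remains, I'll report detergent-insoluble but sonication-sensitive carrier, leaving its folding open. I'll keep the untreated values too, because sonication selects for the most resistant material.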